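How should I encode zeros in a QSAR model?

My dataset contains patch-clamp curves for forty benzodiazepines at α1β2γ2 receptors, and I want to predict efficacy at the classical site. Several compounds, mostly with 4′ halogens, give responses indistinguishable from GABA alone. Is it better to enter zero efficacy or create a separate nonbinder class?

Neither label is justified yet. Those compounds might potentiate at that site while inhibiting through another, so your model could wrongly learn that 4′ halogens remove efficacy.

Hold them out and request full curves, 1–3000 nM at EC10 GABA, with and without 3 µM flumazenil. After rundown correction, does increasing the concentration reproducibly push current below that with GABA plus flumazenil alone? If so, label the compound "consistent with opposing actions." Two flat curves support zero detectable efficacy, although silent binding remains possible. Precedent for cancellation is slim, so test each compound individually.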